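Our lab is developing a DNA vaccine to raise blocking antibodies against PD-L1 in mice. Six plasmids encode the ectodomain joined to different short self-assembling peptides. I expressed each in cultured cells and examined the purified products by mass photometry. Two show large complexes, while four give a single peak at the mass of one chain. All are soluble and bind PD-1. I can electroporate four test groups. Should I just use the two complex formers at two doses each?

Give two of those groups to apparently monomeric constructs with different peptide types. A fusion can show no assembly and still be far more immunogenic than unfused antigen. Mass photometry works at nanomolar concentrations, where weak oligomers fall apart. They might form in crowded tissue, although that explanation is unproven and the evidence for such hidden winners is narrow.

Exclude only for poor yield, poor purity, precipitation or lost binding. To help choose among the four, immobilize PD-1 on a surface plasmon resonance chip and compare dissociation of each fusion with equimolar unfused PD-L1, about six times each. Slower release beyond replicate scatter favors a construct, but its absence should exclude none. Also favor peptides known to assemble elsewhere.

Then immunize alongside a plasmid encoding the identical unfused ectodomain, matching vector, DNA dose and delivery. Check expression, since differences there can shift titers too. Measure blocking activity, PD-L1 titers and anti-peptide titers, and see whether either screen tracked the outcome.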